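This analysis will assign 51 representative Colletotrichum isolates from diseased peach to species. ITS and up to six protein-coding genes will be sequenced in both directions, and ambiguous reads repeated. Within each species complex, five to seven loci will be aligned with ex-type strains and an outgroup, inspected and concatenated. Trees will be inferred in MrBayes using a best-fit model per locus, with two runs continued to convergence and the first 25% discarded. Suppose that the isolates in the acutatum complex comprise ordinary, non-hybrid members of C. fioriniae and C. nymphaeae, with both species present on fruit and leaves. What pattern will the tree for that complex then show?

Your tree will reflect shared ancestry at these loci, and with ordinary, non-hybrid isolates the genes should largely agree at the species level. ITS alone separates members of the acutatum complex poorly, but the protein-coding loci supply many diagnostic differences between C. fioriniae and C. nymphaeae.

You might wonder whether the groups depend on using MrBayes and your chosen substitution models. To change an assignment, the method would have to outweigh consistent differences across several genes. That is a concern with very short internal branches or heavily saturated sequences, whereas these two species are clearly separated yet close enough to align reliably. Maximum likelihood or parsimony might rearrange nearly identical isolates or some deeper nodes, and bootstrap values may be lower than posterior probabilities, but species membership should hold.

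You should see your isolates fall into two distinct, strongly supported clades, one containing the ex-type of C. fioriniae and the other the ex-type of C. nymphaeae, with posterior probabilities probably at or near 1. Fruit and leaf isolates will occur in both, so the main division will follow species and not the tissue sampled. Within each clade, expect short branches, unresolved groups of near-identical sequences and perhaps minor subclades. The two clades need not be sisters, since C. nymphaeae has closer relatives among the other reference species. You can assign each isolate to the species whose ex-type shares its clade.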